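A drug-activated receptor is meant to let physiologists switch on chosen neurons, such as those sensing the colon. Install it throughout the Piezo2 lineage, however, and drug doses that male mice tolerate can leave females gasping or dead, probably because sensory nerves in the lung are switched on too.

Immunologists use fluorescent streptococcal capsule sugars to find the B cells whose antibodies recognize them. Additional B cells light up, probably because another kind of receptor grips the sugar, and they pass the usual controls.

Each tool acts on everything with a certain molecular feature, however narrow the population we had in mind.

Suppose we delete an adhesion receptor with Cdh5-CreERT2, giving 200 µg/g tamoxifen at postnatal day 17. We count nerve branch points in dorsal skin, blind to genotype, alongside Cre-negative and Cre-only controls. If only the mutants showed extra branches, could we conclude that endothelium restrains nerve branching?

Cdh5 does our choosing, as Piezo2 and the sugar did. Endothelium corresponds to the cells we wanted. The bystanders are perineurial cells, which wrap the very nerves being scored. Both controls keep the receptor in both cell types, so we could credit vessels with the wrapping's work and see nothing amiss.

Perineurial cells make less VE-cadherin, the Cdh5 product, than endothelium does, but the driver still recombines them, and receptor loss in them can alter branching. We could conclude only that the gene is required in Cdh5-expressing cells, endothelial and perineurial among them. To go further, sort on a Cre reporter and see whether perineurium expresses and loses the receptor. If it does, test its role with Krt19-CreERT, which misses skin vessels. To claim endothelium, reproduce the branching with a driver shown to spare perineurium.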